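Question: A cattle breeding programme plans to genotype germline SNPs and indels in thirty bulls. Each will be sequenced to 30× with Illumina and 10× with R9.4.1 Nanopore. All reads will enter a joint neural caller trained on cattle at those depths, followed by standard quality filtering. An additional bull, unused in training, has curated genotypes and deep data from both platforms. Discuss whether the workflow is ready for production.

Model answer: The obvious objection, that a human-trained model may transfer poorly, doesn't apply because this one was trained on cattle.

The untested assumption is that more evidence cannot hurt. When a strong source already answers most questions, a weak one may overturn more right answers than wrong ones. Exposure to both during training doesn't guarantee that a model will prevent this.

Cattle, like humans, have abundant homopolymers and short tandem repeats. Sparse R9.4.1 reads will offer conflicting lengths there, potentially obscuring clear Illumina genotypes. Bulls could then be assigned indels they lack, or be cleared of ones they carry.

In human data, this coverage mix can produce about threefold more error than Illumina alone, with indels most affected. Combining helps chiefly when short reads are scarce, or when Nanopore approaches 30× and SNPs or duplications matter. Even the human results vary between labs, so harm in cattle is a suspicion to be tested before production.

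Downsample the curated bull to the planned depths. Call each platform alone and both jointly, then score SNPs and indels separately, overall and in repeats and duplications. Divide (1 − joint F1) by (1 − F1 of the better single platform). Approve joint calling only if the ratio is below one for the variants the breeders need.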